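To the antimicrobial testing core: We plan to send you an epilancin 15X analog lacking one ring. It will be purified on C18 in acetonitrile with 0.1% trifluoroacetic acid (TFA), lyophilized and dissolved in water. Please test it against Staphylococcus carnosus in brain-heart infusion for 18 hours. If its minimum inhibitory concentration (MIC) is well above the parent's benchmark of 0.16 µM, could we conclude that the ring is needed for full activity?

Thanks for including the preparation. You would be taking a highly charged molecule straight from purification and comparing it with one prepared elsewhere. Such molecules dry down with oppositely charged ions from their last solvent, so samples with different histories can be different salts. If the salt affects the assay, its effect gets credited to whatever change was made on purpose.

Your analog's basic residues will carry trifluoroacetate, whereas the benchmark is for peptide converted to the chloride. Epilancin 15X gives markedly higher MICs when trifluoroacetate is left in, even at levels too low to affect bacteria directly. The reason is unknown, but we would suspect the same of a close analog. You could therefore assign an important role to a ring that contributes little.

Please exchange the counterion before sending the sample. Dissolve the dried peptide in 2 mM HCl, freeze it in liquid nitrogen and lyophilize overnight, for at least three rounds in all. Only then dissolve it in sterile water and measure its concentration. Send parent peptide treated identically, and we will run both in replicate. A reproducible gap of more than twofold between those samples would support your conclusion about the ring.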